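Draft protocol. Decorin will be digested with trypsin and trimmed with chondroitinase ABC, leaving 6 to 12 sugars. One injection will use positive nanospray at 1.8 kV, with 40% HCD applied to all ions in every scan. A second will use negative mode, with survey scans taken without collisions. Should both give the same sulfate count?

Comments. Chain heterogeneity is manageable, since the glycans are trimmed.

A fragile group is being weighed under conditions reputed to remove it. That reputation can mislead when a gentle measurement precedes the damaging step, probably because little energy has yet been deposited. Thus positive MS1 precursors of these glycopeptides appear to keep most sulfates, and one run can often give both peptide and count.

That requires a scan taken before collisions, however, and this positive method has none. Expect it to undercount, as is usually assumed, and proceed as drafted.

1. Identify the peptide from the positive spectra, requiring at least three b/y ions.
2. Count sulfates from the intact negative ions, at 79.9568 Da each.
3. Report that count with the peptide.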